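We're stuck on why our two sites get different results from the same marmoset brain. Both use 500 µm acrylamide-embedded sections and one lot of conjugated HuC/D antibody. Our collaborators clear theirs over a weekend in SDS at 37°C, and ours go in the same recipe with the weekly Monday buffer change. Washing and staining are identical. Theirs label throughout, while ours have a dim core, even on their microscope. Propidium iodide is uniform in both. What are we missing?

You're probably missing time in SDS. Theirs get two or three days, while a Monday schedule suggests yours get seven or more. At this thickness, antibody labeling can get shallower after about two days, probably through epitope damage, while propidium iodide stains throughout regardless. This may not hold for every antibody or lab, so confirm it for HuC/D.

- Check the actual dates, then clear adjacent sections for 1, 2, 3 and 7 days and stain them together. Compare core to surface intensity, and overall brightness.
- If shorter wins, fix that duration and store finished sections in PBS with azide at 4°C. Any remaining haze should largely disappear with index matching.
- If duration makes no difference, swap embedded sections and buffer between sites to separate gel differences from buffer pH, age or incubator temperature.

Use fresh sections for this, since extra staining may not rescue those already cleared.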